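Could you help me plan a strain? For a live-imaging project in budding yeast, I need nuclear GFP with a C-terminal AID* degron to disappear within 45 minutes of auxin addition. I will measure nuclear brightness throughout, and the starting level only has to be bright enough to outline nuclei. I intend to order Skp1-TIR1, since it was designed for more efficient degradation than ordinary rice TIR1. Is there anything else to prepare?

Order plain TIR1 too, because it is the faster receptor for this reporter. It clears nuclear GFP in about 20 minutes, whereas the fusion takes about two hours and would miss your deadline. The price is that plain TIR1 lowers the signal by about 30% before you add anything, a loss the fusion avoids.

Cap the degron's outer end with Cup1, and express each receptor from the ACS2 promoter. Prepare the tagged reporter with TIR1, with Skp1-TIR1 and with no receptor, plus a strain whose GFP has no degron.

Image all four before treatment. The gap between degron-free GFP and the receptor-free tagged strain is the tag's own effect, and any further dimming with a receptor is leak. Then add 1 mM NAA to all four in early log phase on glucose, and take closely spaced frames at first.

Your experiment needs speed and can accept a dimmer start. Once those first images show that you can still outline the nuclei, go ahead with plain TIR1.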